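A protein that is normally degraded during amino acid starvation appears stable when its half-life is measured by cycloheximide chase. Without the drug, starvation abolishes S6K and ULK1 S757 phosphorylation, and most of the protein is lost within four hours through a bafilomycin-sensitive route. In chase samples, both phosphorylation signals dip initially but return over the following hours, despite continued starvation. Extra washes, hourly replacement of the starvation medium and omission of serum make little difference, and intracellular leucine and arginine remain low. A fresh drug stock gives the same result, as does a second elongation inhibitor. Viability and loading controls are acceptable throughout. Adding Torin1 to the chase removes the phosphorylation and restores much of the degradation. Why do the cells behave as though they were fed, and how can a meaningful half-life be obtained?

Blocking translation is itself reactivating mTORC1, which suppresses autophagy and stabilises your protein. The second inhibitor and the Torin1 rescue support this, so the chase is changing the rate it is meant to measure.

With leucine and arginine still low, the likeliest cause is loss of an mTORC1 inhibitor that needs continued synthesis. I'd check NPRL2 first. It is part of GATOR1, which keeps mTORC1 off during amino acid starvation, and it can decay quickly once translation stops, though whether the endogenous protein falls enough to release mTORC1 is uncertain. REDD1 is another candidate, since it turns over within minutes. Elongation inhibitors also prevent the ATF4-driven induction of Sestrin2 that helps maintain repression during prolonged starvation. The usual explanation, amino acid sparing, fits less well, although unmeasured amino acids such as methionine or glutamine, or a lysosomal pool, could contribute.

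To distinguish these, blot NPRL2, REDD1, Sestrin2 and phospho-S6K at 0, 0.25, 0.5, 1, 2 and 4 hours of starvation, with and without cycloheximide, alongside a full amino acid panel. NPRL2 is hard to detect, so validate the antibody against depleted cells or tag the endogenous gene. If a candidate falls before the rebound and knocking it down sustains signalling without the drug, that supports the missing inhibitor explanation. Failed rescue by NPRL2 or REDD1 overexpression would mean little, because the extra protein can also disappear during the chase.

For the half-life, leave translation running. Label with sulfur-35 methionine and cysteine for 30 to 60 minutes, allow a short recovery in complete medium, then chase in fed or starvation medium and immunoprecipitate at 0, 0.5, 1, 2, 4 and 6 hours. Excess unlabelled methionine and cysteine limit label recycling, but confirm that S6K and ULK1 remain dephosphorylated with them present. If complete starvation is essential, use a HaloTag fusion, ideally endogenous, with a fluorescent ligand pulse followed by a blocking ligand. Quantify the full-length band on a gel, because ligand-bound Halo resists lysosomal digestion.

Fit the decay across three experiments, including a 100 nM bafilomycin control. Cycloheximide plus 250 nM Torin1 is a reasonable stopgap, provided you report it as the half-life under those drugs, since the rescue is incomplete.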